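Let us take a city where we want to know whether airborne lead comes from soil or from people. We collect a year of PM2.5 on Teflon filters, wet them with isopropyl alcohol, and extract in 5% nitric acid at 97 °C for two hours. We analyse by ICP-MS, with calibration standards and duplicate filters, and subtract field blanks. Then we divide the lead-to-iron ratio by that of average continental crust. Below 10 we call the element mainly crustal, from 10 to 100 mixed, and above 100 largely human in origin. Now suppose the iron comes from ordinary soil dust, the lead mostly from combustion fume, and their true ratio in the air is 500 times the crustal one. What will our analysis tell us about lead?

Picture what each metal meets on your filter. The lead condensed from fume as tiny particles or surface coatings, largely oxides, halides and sulfates. It stays put during storage, the alcohol lets acid reach it through the water-repellent Teflon, and two hours in hot nitric acid dissolves these small quantities well. It then remains in the acidic solution while waiting for the ICP-MS. To pull your result from 500 below 100, its recovery would have to be less than a fifth of iron's, which is implausible for fume.

The iron has a different experience. Atoms on grain surfaces dissolve readily, but those inside silicates and crystalline oxides may never meet the acid and stay behind in the residue. Your crustal reference counts all iron, so this incomplete extraction inflates the enrichment factor, and neither blanks nor duplicates will reveal it. If iron recovery is roughly 30 to 70% and lead recovery is nearly complete, you will measure about 700 to 1,700. A two- or threefold bias could misclassify an element near a boundary, but your lead is already five times above the upper threshold and is being pushed further from it.

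Your analysis will therefore correctly classify lead as largely human in origin, probably with an enrichment factor of around a thousand rather than exactly 500. Report it as based on acid-extractable metals. You would need total iron, by X-ray fluorescence or complete digestion, only if the precise factor mattered.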